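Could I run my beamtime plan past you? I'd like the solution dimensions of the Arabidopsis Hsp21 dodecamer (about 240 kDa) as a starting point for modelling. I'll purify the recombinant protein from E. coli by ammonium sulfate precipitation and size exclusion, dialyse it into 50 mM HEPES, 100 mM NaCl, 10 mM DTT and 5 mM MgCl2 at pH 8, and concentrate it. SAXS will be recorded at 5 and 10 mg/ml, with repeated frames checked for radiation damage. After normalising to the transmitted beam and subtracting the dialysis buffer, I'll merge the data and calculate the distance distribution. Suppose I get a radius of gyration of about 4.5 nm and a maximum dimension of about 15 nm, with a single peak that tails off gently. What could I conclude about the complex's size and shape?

I'd start with a scale check. A solid protein sphere of 240 kDa would have a radius of gyration of roughly 3.2 nm and a diameter of 8 to 9 nm. Your values are considerably larger, so I want to know whether that reflects architecture or interactions between particles.

Repulsion would lower the apparent size. However, at 10 mg/ml the protein occupies under 1% of the volume, or a few percent allowing for an open structure, and your salt screens charges over roughly a nanometre. I'd expect a shift of several percent, too little to change the overall picture, and in the wrong direction to explain the large dimensions.

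Aggregation could lengthen the tail, but inflating a compact particle to 4.5 nm would take a roughly 40% increase. After size exclusion, with DTT present and frames checked for damage, that seems unlikely. It should also show as a low-angle upturn or a disagreement between your two concentrations when you overlay them for merging. If they differ slightly, I'd take the low angles from 5 mg/ml.

I would conclude that the complex is a single, broadly globular assembly, more open than a solid sphere and somewhat non-spherical. A uniform sphere with your radius of gyration would span about 11.6 nm, so the tail to 15 nm suggests moderate elongation, flattening or protruding flexible arms. The distribution cannot distinguish these uniquely, but 4.5 nm and a less precise 15 nm are sound starting constraints for modelling.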